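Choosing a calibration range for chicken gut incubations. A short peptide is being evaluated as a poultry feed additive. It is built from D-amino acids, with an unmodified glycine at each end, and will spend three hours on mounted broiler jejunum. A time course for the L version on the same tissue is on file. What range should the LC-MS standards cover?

Cover about 1% of the dose to above 100%. Standards clustered near the dose assume stability, but glycine has no D form, and mucosal peptidases can remove it despite neighboring D-residues.

Provisionally double the L half-life, then calculate the fraction left as 2^(−t/half-life). If doubling gives one hour, expect about an eighth at three hours. Monitor products shortened at either end or both, since the leading fragment may differ from the L version's. The factor rests on thin evidence and laboratories disagree, so check it with an early time course.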